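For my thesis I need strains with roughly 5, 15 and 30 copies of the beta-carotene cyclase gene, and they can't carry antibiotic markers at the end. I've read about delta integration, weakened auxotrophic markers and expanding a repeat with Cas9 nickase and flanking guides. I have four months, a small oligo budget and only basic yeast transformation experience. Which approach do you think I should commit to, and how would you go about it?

I'd commit to nickase expansion, since one construct can give all three strains at the same locus, marker-free. Delta integration rarely reaches 30 copies, and weakened markers give less control.

- In month one, request published plasmids and integrate two tandem copies near an early origin, using auxotrophic selection. Keep the cyclase repressible to limit burden.
- Test three or four D10A guides just outside the array's origin-distal end. One nick may suffice. If gains are slow, pair your best guide with a weaker one on the other flank, since two strong nicks can work poorly together.
- Induce with daily 1:100 passages, freezing samples, and screen colonies by qPCR against ACT1. Reaching 30 may take weeks, so restart from your best clones.
- Cure the URA3 nickase plasmid on 5-FOA, then recheck copies, since arrays can shrink.

If nothing expands by week eight, switch to delta integration with a weakened auxotrophic marker and accept the spread you get.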